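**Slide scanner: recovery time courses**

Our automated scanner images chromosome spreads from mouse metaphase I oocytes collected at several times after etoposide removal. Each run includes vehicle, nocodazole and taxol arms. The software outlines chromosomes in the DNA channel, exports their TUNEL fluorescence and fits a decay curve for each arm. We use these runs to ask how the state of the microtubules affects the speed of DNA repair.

Do not accept a fitted decay as a repair rate until you have completed these steps. Damaged bivalents become disorganised during recovery without microtubules, and their TUNEL signal can sink below vehicle while damage persists. The steepest curve may belong to the arm that repairs worst.

1. **Sample undamaged, freshly damaged and recovered oocytes in every arm, keeping some for comets.** Validation must include the later nocodazole samples. Disorganisation requires both damage and spindle loss, so a normal drug-only slide and a bright time-zero slide can pass quality control in a misleading run.

2. **Review morphology before opening the intensity table.** At each time, record the fractions of cruciform bivalents and of normal SMC3 and SMC4 axes. Flag comparisons between structurally different groups, and mark dim, disorganised spreads as probably under-detected. The enzyme is thought to lose access to breaks, though this is not directly measured. Longer exposures cannot recover label that was never added.

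3. **Run alkaline comets at matching times.** Lysis removes the dependence on enzyme access. Alkaline conditions also reveal single-strand lesions, so include neutral comets if the conclusion concerns double-strand breaks specifically.

4. **Put both assays on the same scale.** For every replicate and recovery time, calculate fraction remaining = (recovered − undamaged)/(freshly damaged − undamaged). Accept faster repair only with comet agreement. Fading TUNEL alongside lasting tails and disordered bivalents indicates undetected damage.

5. **Cross-check the biology.** Measure the chromosome-to-pole ratio of phosphorylated MDC1 in intact oocytes. Microtubules are needed to bring the CIP2A–MDC1–TOPBP1 repair complex to chromosomes, and nocodazole impairs the ratio's rise after damage, making accelerated repair unlikely. Use taxol as a contrast, since stabilised microtubules reduce structural disruption.

6. **Annotate archived runs that lack comets.** Inspect their images and report low readings on altered chromosomes as probable reduced labelling. No correction factor is established, and these runs alone prove neither faster nor slower repair.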